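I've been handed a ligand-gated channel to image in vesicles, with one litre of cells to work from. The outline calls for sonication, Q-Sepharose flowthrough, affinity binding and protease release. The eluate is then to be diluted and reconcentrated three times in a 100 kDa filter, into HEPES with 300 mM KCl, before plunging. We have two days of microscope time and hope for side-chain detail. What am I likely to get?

Those three rounds look like a clean-up, but they sort at a single threshold, far below the size of my target. Any such method keeps everything between the threshold and the target, however often it is repeated. And things too small to pick out in a picture can still add up to noise.

Here the filter may lose some free protease, but larger proteins, complexes and small membrane fragments will stay beside the vesicles. They would probably raise the background, though the actual culprits haven't been identified. So I could easily get washed-out, badly distributed particles, use both days, and come away believing that this channel can't be solved in membranes.

I'll replace the repeated exchanges with size exclusion. Affinity-purified vesicles can need it however well they were washed. It's tempting to dismiss a column on which my sample just runs in the void, but that is what separates it from everything able to enter the beads, and the gain in contrast can be substantial. I'll concentrate once to 0.5 ml, spin at 10,000g for 2 minutes, and load a Superose 6 Increase 10/300 in elution buffer, keeping everything cold. The void, expected at 8.5–9 ml, goes down to about 30 µl and directly onto grids.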